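Proteins sprayed from ammonium acetate give beautifully clean mass spectra. Yet when that solution also hosts the enzymatic assembly of iron-sulfur clusters, the reaction runs slowly, possibly because acetate ties up iron. Nothing about the spectra's quality warns you.

Saline can push a result the other way. Added to balance osmotic pressure across lipid vesicles, it enables citrate-coated gold particles to cause leaks that scarcely occur in sucrose, perhaps by stiffening the membrane. In both assays, a routine solution helps to determine the answer.

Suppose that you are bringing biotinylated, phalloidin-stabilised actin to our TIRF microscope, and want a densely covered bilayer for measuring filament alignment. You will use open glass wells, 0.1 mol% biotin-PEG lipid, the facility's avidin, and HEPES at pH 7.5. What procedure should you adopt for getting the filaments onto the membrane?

You still have to pick a background solution, and whatever dominates it numerically can help or hinder the molecules that you care about. Read KCl for acetate or saline, and filament capture for assembly or leakage. Those examples run in opposite directions, so they cannot tell you which to expect. With avidin, high salt hinders: a surface that fills within minutes at 50 mM remains nearly vacant at 1 M, probably because the oppositely charged proteins no longer attract. You would spend your session with almost nothing to measure.

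Please don't raise the salt in the hope of leaving only biotin-mediated binding. Use 50 mM KCl with our avidin. If you bring your own linker, use 0.5–1 M for native streptavidin, and either condition for neutravidin. Make two to five additions of 10–100 nM actin, ten minutes apart, then wash with five to ten well volumes of loading buffer. Reserve one well for unbiotinylated filaments as your test of specificity, and ask us for neutravidin if many survive the wash.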